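What else could move this number? In fluorescence anisotropy, a labelled probe reports binding by turning more slowly. Nucleic acids left in a lysate also increase the reading, probably through viscosity, so analysts digest them before estimating how much target protein is present.

In eyeblink conditioning, small accidental movements are counted alongside trained responses. They distort average timing most in animals with few good blinks, so investigators compare responses of similar size. Each field has to neutralise a second influence before its measurement means what its name suggests.

**Worked case**

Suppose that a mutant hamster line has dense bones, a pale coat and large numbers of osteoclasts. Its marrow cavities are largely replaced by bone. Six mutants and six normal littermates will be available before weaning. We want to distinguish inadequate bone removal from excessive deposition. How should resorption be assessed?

The groups have unequal amounts of the machinery under test, so a summed output may flatter whichever has more. Serum CTX, released from bone collagen, is such an output, with osteoclast abundance the probable equivalent of viscosity or accidental blinks. In mice it can be markedly elevated despite severe resorption failure. Hamsters may behave similarly, which would wrongly direct attention to deposition.

This influence cannot be digested away, and adjusting by the osteoclast marker TRAcP 5b is insecure because the mutation may also limit its secretion. Each line therefore needs testing in culture, where cells can be counted. Given the obstructed marrow, use spleen from both genotypes and first confirm that mouse culture conditions yield hamster osteoclasts. Divide the area resorbed on bone slices by osteoclast count for each animal. Call resorption defective if the confidence interval for the mutant/normal ratio falls below a margin chosen in advance.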